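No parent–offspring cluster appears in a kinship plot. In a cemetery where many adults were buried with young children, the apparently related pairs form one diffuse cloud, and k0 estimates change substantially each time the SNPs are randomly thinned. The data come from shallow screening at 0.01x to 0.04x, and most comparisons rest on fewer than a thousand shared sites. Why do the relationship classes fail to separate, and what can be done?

The classes fail to separate because there are too few shared sites. Below a thousand SNPs, sampling error is comparable to the differences between relationships, which explains the instability on thinning. Estimating k0 is especially hard because almost every site has just one read. The missing cluster therefore says nothing about whether parents and children are present.

- Stop thinning and use all available sites. With shotgun data, a panel of several million common SNPs can increase overlap severalfold. Trim damaged ends and use a block jackknife to allow for linkage.
- Replace k0 with a single relatedness measure, such as pairwise mismatch rate in READv2 or BREADR. Treat calls below a few thousand shared sites as provisional, and leave the sparsest pairs unclassified.
- Sequence promising libraries more deeply, or use capture if endogenous content is low and complexity is adequate. Overlap grows roughly with the product of the two coverages, so taking both from 0.02x to 0.1x gives about 25 times as many sites. That usually resolves first and second degree, while 0.2x to 0.5x is a safer target for separating parents from siblings with KIN.

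If money is tight, prioritise adults and children who share graves. Mitochondrial mismatches can exclude maternity, and someone who died in childhood cannot be the parent, which narrows the possible pedigrees.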